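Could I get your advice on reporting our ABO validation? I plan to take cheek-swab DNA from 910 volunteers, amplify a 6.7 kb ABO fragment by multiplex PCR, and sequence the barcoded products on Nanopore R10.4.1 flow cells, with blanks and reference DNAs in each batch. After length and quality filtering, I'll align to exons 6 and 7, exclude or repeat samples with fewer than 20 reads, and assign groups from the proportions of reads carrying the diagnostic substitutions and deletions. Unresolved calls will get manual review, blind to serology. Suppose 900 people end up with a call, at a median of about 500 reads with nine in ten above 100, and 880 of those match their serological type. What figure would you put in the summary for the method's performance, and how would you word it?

My first question is whether the 20-read cutoff is shaping the agreement, since a thinly covered heterozygote could look homozygous. With balanced amplification, though, the chance of either allele appearing three times or fewer in 20 reads is roughly 0.3%, and above 100 reads it is negligible. At most about 90 samples fall below 100 reads, so I'd expect less than one miscall from sampling. Sequencing errors of a few percent, even allowing more at the O deletion, should also remain distinguishable from a heterozygous signal near 50%. A stricter cutoff is unlikely to move the figure much.

I also wonder whether excluding uncalled samples flatters the result. Ten exclusions shift it by only about one percentage point, and reporting the call rate makes that visible.

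So I'd use 97.8%, and call it concordance, because rare alleles or serological errors can produce disagreement even when the sequence is correct. I'd write: "ABO groups were assigned from cheek-swab DNA for 900 of 910 participants (98.9%), using a 20-read minimum and blinded manual review of unresolved calls. Of these, 880 agreed with serology (97.8%; 95% CI 96.6–98.6%), representing 96.7% of all participants."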